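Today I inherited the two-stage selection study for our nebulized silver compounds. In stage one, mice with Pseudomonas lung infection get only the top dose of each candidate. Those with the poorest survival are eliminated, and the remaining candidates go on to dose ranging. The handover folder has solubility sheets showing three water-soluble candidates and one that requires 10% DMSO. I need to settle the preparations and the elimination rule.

My first thought is to use 10% DMSO throughout and save a control group. But that only works if the solvent shifts every arm equally. DMSO seems able to take away most of a soluble silver compound's benefit at high doses, exactly where we make our cut. I could discard a good candidate while the sham looked perfectly ordinary. The evidence is slight, so I should measure this here.

I'll prepare the three soluble candidates in water and keep DMSO for the fourth. Both stages get two concurrent infected shams, one per vehicle. Stage one also gets top-dose bridging arms of the soluble three in DMSO, and low-dose bridges can join the dose ranging.

I'll score each arm as survival minus that of its own sham, then take the DMSO score minus the water score, with a confidence interval. Unless that rules out a gap that matters, I'll eliminate only within a vehicle. If the fourth candidate does worse as its dose rises, I'll check airway-cell toxicity and look into a DMSO-free formulation before giving up on it.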